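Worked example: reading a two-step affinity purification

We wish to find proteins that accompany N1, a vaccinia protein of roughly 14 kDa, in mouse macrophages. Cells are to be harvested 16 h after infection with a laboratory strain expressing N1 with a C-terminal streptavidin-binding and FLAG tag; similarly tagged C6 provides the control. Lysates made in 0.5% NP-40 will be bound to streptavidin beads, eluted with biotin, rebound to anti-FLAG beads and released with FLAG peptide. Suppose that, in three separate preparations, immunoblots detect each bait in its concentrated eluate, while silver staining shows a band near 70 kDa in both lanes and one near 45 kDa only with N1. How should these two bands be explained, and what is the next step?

I start with what the two lanes share: infected macrophages, the tag and both resins. A band near 70 kDa with both baits probably reflects that common background. An Hsp70-family chaperone would fit, although size alone cannot identify it. The 45 kDa band survives two selective elutions in three preparations and is absent when C6 is successfully recovered, so I have good reason to link it to N1.

I wonder whether tagging such a small protein could change its abundance or stability. To overturn that link, the change would have to create a reproducible association that the same tag on C6 does not. Altered abundance would more likely change the yield, and the immunoblots show that N1 is made and recovered with an accessible tag. They don't establish native levels, but nothing here suggests a disturbance large enough to hold up identification.

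I also ask whether the band could be N1 itself. With its tag, I estimate roughly 20 kDa, so a persistent dimer or a modified form could run near 45 kDa. An ordinary dimer should separate on boiling in reducing SDS buffer, and a bait species abundant enough to silver-stain should show at that position on the bait immunoblot. I can check that on the blots already made, and without such a signal I favour a separate protein.

I would read the 70 kDa band as probable shared background and the 45 kDa band as a candidate N1 partner, either host or viral, and not necessarily bound directly. Next I would excise it from a gel stained compatibly with mass spectrometry, along with the matching region of the C6 lane and both 70 kDa bands, and identify the proteins by LC-MS/MS against mouse and vaccinia sequences. I would then confirm the candidate by reciprocal co-immunoprecipitation from infected cells expressing untagged N1.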